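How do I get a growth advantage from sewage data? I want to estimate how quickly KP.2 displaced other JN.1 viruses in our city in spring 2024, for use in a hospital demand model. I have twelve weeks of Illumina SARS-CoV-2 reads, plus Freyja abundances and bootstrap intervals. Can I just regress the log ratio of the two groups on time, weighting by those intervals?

The regression is reasonable, but re-estimate its inputs first. Freyja describes each lineage with one barcode, whereas real JN.1 genomes carry additional mutations, some also found in KP.2. Abundance can therefore leak between the groups. As the circulating genomes change, so does the leak, which can steepen or flatten your slope. High coverage offers no protection, and bootstrap weights can favor precisely estimated wrong values.

Process each week with WEPP, using the reads, primer positions, reference and a full, lineage-labeled mutation-annotated tree spanning that spring. It chooses individual haplotypes from the tree and estimates their proportions. Then sum KP.2 and its descendants to get K, and all remaining JN.1 descendants, including aliased ones, to get J.

Now fit ln(K/J) = a + st, with t in weeks. The slope s is the weekly growth advantage. Weeks with either share near zero give unstable ratios, and weeks where indistinguishable haplotypes span the groups cannot supply a ratio at all.

Before passing s to your model, compare the trajectory with local clinical proportions, allowing roughly a week's lag.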